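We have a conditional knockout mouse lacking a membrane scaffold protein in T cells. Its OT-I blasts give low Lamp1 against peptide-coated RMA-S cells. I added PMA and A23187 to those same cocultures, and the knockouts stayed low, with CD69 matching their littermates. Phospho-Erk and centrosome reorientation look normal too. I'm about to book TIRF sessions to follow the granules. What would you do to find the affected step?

Every drug-treated well you describe also contained targets. Much of the littermate signal could therefore depend on integrin-mediated contact, which the drugs do not replace when they bypass the TCR. A knockout that cannot hold or pull on its target could give your whole pattern, including the normal CD69, Erk and centrosomes. I would postpone TIRF.

Start by adding the missing drugs-only wells. Compare them with resting cells, targets alone and targets plus drugs, using 10 ng/mL PMA, 1 µM A23187 and several peptide doses. Include LFA-1-blocking antibody at 10 µg/mL and a matched isotype, and measure Lamp1 and CD69 at 90 minutes.

For each mouse, subtract drugs-only Lamp1 from the targets-plus-drugs value. A smaller remainder with an intact drug response favours a contact problem. A poor drug response favours a secretory problem, assuming littermates respond convincingly above baseline. Not all labs see the same behaviour, so use the littermate wells to check that the remainder really is sensitive to blockade. Also stain your RMA-S stock for ICAM-1, since an ineffective antibody could mean other integrins are doing the work.

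Next, count how many cells attach at all. Give blasts and targets different dyes, mix 1:1, spin at 100 × g, incubate and resuspend in 2% paraformaldehyde. Express double-positive events as a share of all T cell events.

After that, ask whether ICAM-1 increases the response to peptide-MHC beads. Coat both onto one bead, or there will be no increase. Losing it in the knockout implicates the LFA-1 pathway. In that case, examine both adhesion to ICAM-1 and pulling on DNA tension probes. They can fail separately, though force's independent contribution is less settled.

If contact holds up, go after transport, docking and fusion. For now, claim only a target-induced degranulation defect that survives TCR bypass and could lie in adhesion, delivery or fusion.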